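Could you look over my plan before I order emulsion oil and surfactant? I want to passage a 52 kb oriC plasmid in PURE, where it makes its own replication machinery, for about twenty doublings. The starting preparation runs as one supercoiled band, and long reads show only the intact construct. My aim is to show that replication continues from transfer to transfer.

Your stock has no detectable smaller circles. These faster-copying competitors probably form through breakage and religation, so limiting that can make emulsions unnecessary even with shared proteins. Passage in dialyzed bulk reactions, with 8% (w/v) dextran 200,000 on both sides of the membrane every round. At each transfer, dilute by the ratio of full-length supercoiled output to input. Expect steady yields without accumulating lower bands. The evidence is narrow, so run a dextran-free control for at least three rounds and sequence your endpoint.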